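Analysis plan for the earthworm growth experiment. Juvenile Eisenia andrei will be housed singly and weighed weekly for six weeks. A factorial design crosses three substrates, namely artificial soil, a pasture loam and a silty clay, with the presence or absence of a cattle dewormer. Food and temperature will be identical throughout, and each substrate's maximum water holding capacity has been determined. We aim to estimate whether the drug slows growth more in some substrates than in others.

Each weighing records both the tissue a worm has built and the water it retains, and both depend on how tightly the soil holds its moisture. At 60% of capacity, artificial soil is comfortably moist, whereas a fine soil may be near −1,600 hPa. Following the standard 40–60% range could thus make dehydration look like an interaction between drug and substrate.

We will therefore hold matric potential constant. Retention curves will be measured on triplicate cores packed like the pots. The reference will be artificial soil at 55% of capacity, approximately pF 1.6 (−40 hPa). Each substrate's volumetric water content at that potential, multiplied by water density and divided by dry bulk density, gives its gravimetric set point. The two field soils will probably require 65–80% of capacity. Spare pots will receive a tensiometer check on day two, and watering will keep contents within 10% of the set point.

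Log mass will be modelled against substrate, drug, time and their interactions, with worm as a random effect. The best potential for growth is uncertain, so untreated growth curves will be inspected first.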